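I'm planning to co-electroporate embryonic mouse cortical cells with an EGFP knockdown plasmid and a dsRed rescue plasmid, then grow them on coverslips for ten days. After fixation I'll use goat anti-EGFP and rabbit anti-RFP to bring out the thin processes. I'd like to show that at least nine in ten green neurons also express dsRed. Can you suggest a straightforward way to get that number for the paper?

Add a coverslip that gets only the EGFP plasmid, because your hoped-for result can appear without any dsRed. In cultures like yours, one combination of goat anti-EGFP and rabbit anti-RFP makes EGFP-only cells stain both green and red. Cells with only dsRed stay red-only, so finding some would not validate the stain.

Prepare a dsRed-only coverslip as well. Stain both controls with your entire antibody set, and image them with the settings you will use for the paper.

If the EGFP-only neurons are red, change the antibody combination. I would suspect the anti-RFP of binding EGFP ahead of a stray secondary reaction, but your next move is the same whichever it is. Run both controls with the complete new set, even if you replaced just one reagent, and then stain spare experimental coverslips.

When the EGFP-only neurons have no red and the dsRed-only neurons show up cleanly, count double positives as a fraction of all green neurons. Use that count for the paper, and plate enough coverslips now to allow a second stain.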